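A head movement of half a millimetre can get a frame deleted from a brain scan. Some people lose many more frames than others, and their estimated brain connectivity can depend on that loss, even when the frames that remain look steady.

Likewise, spinning debris out of worms ground without detergent removes membrane-bound protein. If a mutant loses a larger share, it seems to contain less. In both cases, unequal discarding passes for a difference between subjects.

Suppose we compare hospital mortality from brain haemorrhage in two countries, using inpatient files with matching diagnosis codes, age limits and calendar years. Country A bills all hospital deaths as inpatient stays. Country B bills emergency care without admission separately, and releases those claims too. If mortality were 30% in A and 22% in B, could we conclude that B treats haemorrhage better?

These records also pass through a selection that differs between groups and depends on the outcome. Billing does the discarding, and patients who die before admission are the lost frames or the pellet. B's mortality is therefore probably too low. The bias is established for heart attacks, but needs checking for haemorrhage.

Take an imaginary B with 200 deaths among 900 inpatients, or 22%. Just 100 emergency deaths would make that 300 among 1,000, erasing its advantage.

Identical case definitions can thus penalize the country that records early deaths more completely. Count B's deaths without admission that list haemorrhage first, and add them to both deaths and cases. Leave out patients transferred onward or released alive. Standardize by age and sex, and report the original and aligned ratios together before interpreting any gap.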